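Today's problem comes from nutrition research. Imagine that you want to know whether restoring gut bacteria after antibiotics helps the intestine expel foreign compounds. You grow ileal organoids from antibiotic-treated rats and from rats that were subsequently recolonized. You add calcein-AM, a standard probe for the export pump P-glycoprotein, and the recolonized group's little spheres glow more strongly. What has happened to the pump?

That glow comes out of a race. Calcein-AM enters a cell dark, and then it is pumped out, leaks out, or is cleaved by esterases into trapped, fluorescent calcein. Call those rate constants p, d and h. In the simplest model, the fraction that lights up is h/(h + p + d).

Now, colonization can turn up carboxylesterases as well as the pump. If h rises enough, you get brighter cells that pump harder. And where does the exported probe go? In an ordinary organoid, it goes into the sealed center, still in your picture. So you cannot even tell me whether pumping went up or down.

Would blocking the pump rescue you? Blocked over unblocked brightness is 1 + p/(h + d), so unless cleavage is much slower than leakage, the enzymes still interfere.

Here is what you do. First, measure esterase and pump expression in the organoids themselves, and initial cleavage rates per milligram of lysate protein. The evidence for this explanation is thin and comes from mice, so check your rats. Treat those rates as a warning, and resist dividing your images by them.

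Second, grow the cells as sheets on permeable inserts. Confirm that both groups form tight barriers, and stain for the pump beside an apical marker.

Third, and above all, switch to something like rhodamine 123, which is already fluorescent. Send it across in each direction, with and without tariquidar.

Fourth, divide each linear transport rate by membrane area and starting donor concentration. That gives permeability. Basolateral-to-apical over apical-to-basolateral gives your efflux ratio, which tariquidar should push toward one.

Fifth, compare the efflux that tariquidar removes, treating each rat as one replicate. If it disagrees with apical pump staining, find out why.

Until then, you may say that the spheres were brighter, and that your assay cannot tell cleavage from export.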